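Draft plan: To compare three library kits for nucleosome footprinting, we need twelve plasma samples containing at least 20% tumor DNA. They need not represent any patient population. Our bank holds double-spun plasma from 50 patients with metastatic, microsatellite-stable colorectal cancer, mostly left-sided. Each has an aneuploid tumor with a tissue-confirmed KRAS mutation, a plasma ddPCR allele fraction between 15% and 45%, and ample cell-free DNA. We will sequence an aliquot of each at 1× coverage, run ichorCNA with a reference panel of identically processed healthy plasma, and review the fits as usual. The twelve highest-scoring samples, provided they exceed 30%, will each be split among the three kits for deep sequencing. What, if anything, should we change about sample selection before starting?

Begin with what the ddPCR already tells you. For a heterozygous mutation in a diploid region, tumor fraction is about twice the allele fraction, so your bank would span roughly 30% to 90%. You need only twelve of fifty samples to exceed 20%.

Could KRAS mislead you? Gain of the mutant allele or loss of the normal one makes that doubling an overestimate in some patients. However, you are selecting on a separate, genome-wide measurement, so a distortion at one locus should not carry a poor sample through.

Next, ask whether ichorCNA has enough signal. It struggles when tumor DNA is scarce or the genome has few copy number changes. These tumors are aneuploid, their plasma allele fractions are high, and 1× coverage is ample for broad gains and losses. The program can choose the wrong ploidy, but your usual review addresses that, and such ambiguity is unlikely to turn a truly low sample into one of the strongest in this bank.

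Picking the highest scores does favor estimates that erred upward. Still, the 30% cutoff leaves a ten-point margin, and the top twelve will probably sit well above it. The ranking may also favor tumors with dramatic copy number changes, which would matter if you needed a representative population. You do not, and overlooking a usable sample costs nothing once you have twelve others.

Finally, consider the material. Double spinning limits contamination by leukocyte DNA, and the identically processed reference panel accounts for systematic coverage bias. Copy number will influence footprinting depth, but each sample goes to all three kits, so each kit faces the same genome. There is also enough DNA for that split.

I would change nothing about sample selection and start as drafted, keeping the fit review you already planned. I am highly confident that it will give you twelve samples above 20% tumor DNA, because each will be supported by two different kinds of evidence.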